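The mushroom bodies of a fly's brain glow reliably under a genetic driver named for the peptide sNPF. Nearby clock neurons contain the peptide too, yet rarely light up, possibly because the driver reproduces only some of the gene's regulation. Bright labeling in one subgroup says little about another, so each needs an independent count.

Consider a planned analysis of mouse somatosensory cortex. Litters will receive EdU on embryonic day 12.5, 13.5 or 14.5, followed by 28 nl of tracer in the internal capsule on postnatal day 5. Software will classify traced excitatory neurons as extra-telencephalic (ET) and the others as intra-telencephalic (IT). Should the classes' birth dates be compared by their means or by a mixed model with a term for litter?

Either analysis trusts the tracer to reach all cohorts alike. Neurons born on day 13.5 are this experiment's mushroom bodies, labeled well enough to inspire confidence. Those born on day 12.5 are its clock neurons, almost entirely missed. They also lack callosal labeling, yet the software would declare them IT, and could report that IT neurons come first. No statistical model repairs those assignments.

Small subcortical injections cannot identify IT neurons by exclusion. Use their transient callosal axons, on postnatal day 5, before major pruning. Saturate the tract with 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, spreading 460 nl per site over depths of 1.05–1.35 mm. Examine the opposite hemisphere on day 10, rejecting brains unless most upper-layer neurons are filled. Treat negatives as only presumptive ET, and fit the mixed model to the callosally labeled fraction of birth-dated excitatory neurons in each layer and cohort.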